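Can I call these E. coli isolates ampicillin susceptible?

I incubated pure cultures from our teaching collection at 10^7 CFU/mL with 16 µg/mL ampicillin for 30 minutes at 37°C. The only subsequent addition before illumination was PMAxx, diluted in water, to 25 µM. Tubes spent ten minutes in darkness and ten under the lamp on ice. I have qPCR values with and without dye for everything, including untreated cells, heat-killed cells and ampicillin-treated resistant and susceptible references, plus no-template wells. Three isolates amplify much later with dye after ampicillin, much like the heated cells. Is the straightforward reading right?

Compare each isolate with its own dye-free tube by calculating ΔCt = Ct with dye − Ct without dye. A large value that appears only after ampicillin supports susceptibility, and in your setup you can read it that way.

That reading becomes unsafe when ampicillin-treated cells receive Gram-negative enhancer along with PMAxx, since the combination can wipe out the signal from resistant cells too. You added only dye in water, so that problem does not apply. Dye alone is the expected choice for ampicillin, and you can finish the analysis as usual.

1. Calculate ΔCt for every isolate and control, pairing tubes that had the same treatment. This keeps differences in growth during the incubation from being counted as an effect of the dye.
2. Check that the no-template wells are negative and that the dye-free tubes amplify well.
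3. Confirm that untreated cells have a small ΔCt and heat-killed cells a large one, which shows that the dye and lamp worked.
4. Look at the two treated references, as you would in any run. The resistant one should sit near the untreated cells, and the susceptible one should have a clearly larger value. If either fails, record the run as indeterminate, correct the fault, repeat it and confirm by broth microdilution.
5. Call an isolate presumptively susceptible if ampicillin raises its ΔCt as it does for the susceptible reference. Call it presumptively resistant if the value stays near that of untreated cells.
6. Keep the word "presumptive" until your lab has validated the assay against broth microdilution, because a rapid test can miscall an occasional strain in either direction.

Provided those ordinary checks pass, record your three isolates as presumptively susceptible. You have no reason to change the staining or redo the plate.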